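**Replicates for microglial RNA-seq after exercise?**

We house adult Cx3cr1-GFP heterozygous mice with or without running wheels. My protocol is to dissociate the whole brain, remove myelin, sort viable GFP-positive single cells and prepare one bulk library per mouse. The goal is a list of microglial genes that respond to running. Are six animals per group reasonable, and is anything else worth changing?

**Accepted answer:** Six is a reasonable start, but change how you identify microglia. Border-associated macrophages, monocytes and some dendritic and NK cells also express *Cx3cr1*. Their GFP is authentic, so neither background gating nor a post-sort GFP check exposes them.

Small amounts matter. If other cells provide 5% of the RNA and express a gene a hundred times more strongly, its measured level is 0.95 + 0.05 × 100, or about six times the microglial value. Should running alter their abundance, extra mice would only make that false hit more convincing.

Perfuse the animals and remove the meninges. Then require an independent marker, such as P2RY12 or TMEM119, on GFP-positive, CD45-low cells, and exclude CD206-high and Ly6C-positive events. Include fluorescence-minus-one controls and verify that digestion spares the epitopes.

Before committing, run qPCR on retained, rejected and total GFP-positive cells. *Mrc1*, *Ccr2*, *Flt3* and *Ncr1* should be depleted in the retained fraction. Activated microglia can lose P2RY12 and TMEM119, so look for them among the rejects, then apply identical gates throughout.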